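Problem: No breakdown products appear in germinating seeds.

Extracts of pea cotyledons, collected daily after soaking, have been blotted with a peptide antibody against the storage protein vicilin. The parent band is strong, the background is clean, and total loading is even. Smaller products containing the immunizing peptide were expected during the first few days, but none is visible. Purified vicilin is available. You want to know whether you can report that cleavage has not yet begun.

First digest purified vicilin with tenfold steps of the relevant protease, and compare each digest by Coomassie staining and blotting. Look for products that stain well but hardly blot. Fragments can keep the complete epitope yet give far less signal per molecule, so a strong parent band does not show that you could see them.

Identify the products and confirm that they span the epitope by mass spectrometry. Using dilutions in the linear range, estimate each one's relative molar amount as stain intensity divided by sequence-calculated mass. Blot intensity divided by that amount gives its response.

Next, add decreasing amounts of digest to already denatured cotyledon extract and blot as before. Your empty lanes count as evidence only if a meaningful amount of that particular fragment is detectable. In that case, report that it lies below the measured limit. Otherwise, call the result inconclusive and try another antibody or targeted mass spectrometry of gel slices.

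Support for this effect comes from a single protein and is qualitative. These checks will tell you whether it affects vicilin.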